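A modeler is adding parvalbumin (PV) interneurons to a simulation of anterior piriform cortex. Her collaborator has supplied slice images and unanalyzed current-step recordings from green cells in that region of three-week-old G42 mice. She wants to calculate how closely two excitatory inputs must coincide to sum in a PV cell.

Such recordings arise through two selections: the transgene labels a subset of neurons, and the experimenter patches what glows. Any measured mean is therefore Σ wᵢmᵢ, where wᵢ is type i's share of the sample and mᵢ is its mean. Random thinning preserves those shares, but regional changes in expression need not. Sparse labeling can thus mean different cells.

G42 marks fast-spiking PV cells in neocortex. Its sparse, deep piriform cells instead adapt strongly, with roughly 450 MΩ resistance, 1.0 ms spikes and 70 Hz maximum firing.

A passive voltage decays as exp(−t/τ). With their time constant near 20 ms, about 60% remains after 10 ms. In local PV-Cre cells, where τ is near 5 ms, about 15% remains. Her summation window would be fourfold too wide.

She should take τ from piriform PV-Cre cells. Because the evidence is limited and juvenile, she should also compare both lines' density and depth, stain for PV, and apply Ward's clustering to z-scored passive and firing properties. Separate clusters rule out substituting one population for the other.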